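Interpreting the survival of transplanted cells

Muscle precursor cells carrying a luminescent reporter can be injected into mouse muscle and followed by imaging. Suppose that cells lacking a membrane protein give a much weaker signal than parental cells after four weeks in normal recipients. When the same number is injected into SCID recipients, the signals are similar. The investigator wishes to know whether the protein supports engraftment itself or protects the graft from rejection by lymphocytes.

The answer requires varying the cell number in the SCID recipients. An inoculum that reveals a weakness in a resistant host can conceal it in a permissive one. If the muscle accommodates only so many donor cells, both populations may approach that limit despite very different abilities to engraft. Equal signals at one dose thus cannot establish protection from rejection.

The procedure has five stages.

1. Inject each population into SCID recipients at the customary number and at a tenth of it, going lower if practical. This stage matters most, because one tenfold step can reverse the interpretation.
2. Select a number at which parental grafts take reliably, give signals well above background and differ from knockout grafts. If no number qualifies, state the range examined.
3. Verify the difference in new recipients, about ten per group, including knockout cells with the gene restored. Publish the results for all cell numbers.
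4. Measure the immune contribution with matching cell numbers in both hosts. Define each gap as the mean log10 parental signal minus the mean log10 knockout signal, and test the genotype-by-host interaction at each number. A knockout signal below detection gives only a lower bound.
5. Image normal recipients within the first three days, before adaptive responses develop, and measure antibodies later. Missing antibodies suggest failed establishment only if parental grafts normally provoke them.

A deficit that survives in SCID recipients demonstrates a function outside adaptive immunity, such as attachment or resistance to innate defenses. The protein may still influence rejection as well. A mainly immune explanation is persuasive when the populations remain equivalent near the smallest parental inoculum that engrafts, and diverge in normal recipients only as adaptive responses arise.

This precaution rests on limited observations of bacterial colonization, and the proposed capacity limit is unproven. Suitable doses must be found afresh for each cell type through the pilot in the first stage.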